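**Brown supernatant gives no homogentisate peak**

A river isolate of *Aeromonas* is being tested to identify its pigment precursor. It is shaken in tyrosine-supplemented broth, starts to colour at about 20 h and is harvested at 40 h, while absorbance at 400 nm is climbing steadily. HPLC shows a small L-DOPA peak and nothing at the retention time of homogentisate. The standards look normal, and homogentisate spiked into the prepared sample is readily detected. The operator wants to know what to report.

**Likely cause:** The harvest may have come too late. Rising absorbance does not show that free homogentisate (HGA) remains, probably because its oxidation products keep polymerizing after it is spent. Most of it can disappear within half a day of the first colour. The spike shows only that the instrument can detect it.

**Remedy:** Grow a fresh culture and collect at the first hint of brown, here around 20 h. Let the colour decide the hour. If possible, add samples near 12, 16, 24 and 32 h, since the timing is well described for only one strain and very early samples can also be blank.

Promptly centrifuge at 16,000 × g for 10 min. Add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again and keep at −20°C. Repeat the HPLC at 290 nm and confirm any new peak by spiking.

**Reporting:** Record the precursor as undetermined until the repeat is done. Do not report DOPA-melanin from this run, because L-DOPA also occurs in *Aeromonas* cultures that make no pigment.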